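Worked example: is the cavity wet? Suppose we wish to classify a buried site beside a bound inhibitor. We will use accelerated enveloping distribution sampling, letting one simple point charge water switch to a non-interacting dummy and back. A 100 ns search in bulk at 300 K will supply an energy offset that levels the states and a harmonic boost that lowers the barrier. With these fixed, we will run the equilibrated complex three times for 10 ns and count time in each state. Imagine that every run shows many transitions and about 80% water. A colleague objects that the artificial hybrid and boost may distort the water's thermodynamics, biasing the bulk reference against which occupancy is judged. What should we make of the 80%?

Your bulk calibration sets the meaning of the number. The offset makes water and dummy about equally likely in bulk, so 50% represents a site as hospitable as the solvent. Your 80% gives odds of four to one, corresponding to roughly −RT ln 4, or −3.5 kJ/mol, in favour of the cavity. Many transitions in every run argue against simple trapping in the starting state.

Your colleague is right that the simulation samples an artificial surface. However, the end states are still ordinary model water and a dummy, and the same offset and boost apply in both environments. Any constant bias in the reference is absorbed by the calibration. What remains is the difference in how the boost acts in cavity and bulk, which would have to favour cavity water by about 3.5 kJ/mol to erase your result. It could shift the magnitude, but a boost that flattens energy differences tends to pull populations towards equality, making a spurious preference the less likely outcome. You can check this by reweighting the saved frames from both environments to the unboosted end states.

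The other point is whether the probe reports on the intended site, since a dummy can drift away or be replaced by another water. Escape into bulk would push the count towards 50%, so it would not readily explain a reproducible 80%. Still, confirm the probe's position in the trajectories, and include the volume correction for any restraint if you quote a binding free energy.

I would classify the cavity as wet within this force field and protein conformation, with water modestly favoured over bulk. The objection does not overturn that reading. Report the 80% as the sampled water-state fraction against a 50% bulk reference, and use reweighted, corrected free energies if you need a physical occupancy.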